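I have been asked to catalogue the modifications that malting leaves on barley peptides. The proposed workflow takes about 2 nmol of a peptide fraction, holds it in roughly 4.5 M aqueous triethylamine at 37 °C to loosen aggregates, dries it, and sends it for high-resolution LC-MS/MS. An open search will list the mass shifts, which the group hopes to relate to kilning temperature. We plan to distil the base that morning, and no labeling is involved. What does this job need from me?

An open search alone can't tell me whether a shift arose in the kiln or in my tube. Digests and purified peptides in this much triethylamine gain 26.016 Da from trace acetaldehyde in the reagent, even after distillation, and the product survives drying and acidic LC-MS. I don't know how much a malt fraction will pick up, so I will treat it as a risk to measure. Malt has aldehydes of its own, which makes a wrong interpretation especially tempting.

First, I will split one fraction. Half gets the planned treatment, and half gets a non-amine base, such as sodium hydroxide, at the same pH, temperature and time. I will desalt both alike.

Second, I will search both for +26.016 Da on N-termini and lysines. I won't name a structure from the mass, since a Schiff base and a cyclic imidazolidinone weigh the same.

Third, I will compare them. A shift found only with triethylamine belongs to my preparation. A shift in both points to another aldehyde source, which might be the malt but could be another reagent. A clean proton NMR spectrum of the base would settle nothing, because NMR can miss aldehyde that headspace GC-MS finds.

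Fourth, if the reagent contributes enough to confuse the catalogue, I will mix 12 μmol n-propylamine with 179 μmol triethylamine and water to about 40 μL. After 20 minutes at room temperature, I will add the 2 nmol of peptide. That leaves angiotensin II free of detectable adduct, but I can't assume the dose is enough here, so I will repeat the search. The scavenger is in roughly 6,000-fold excess, which would rule out this route if we later added amine labeling.

Finally, I will recheck whenever the bottle changes or ages. I will consider a link to kilning only for +26 Da signals that also appear without triethylamine.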